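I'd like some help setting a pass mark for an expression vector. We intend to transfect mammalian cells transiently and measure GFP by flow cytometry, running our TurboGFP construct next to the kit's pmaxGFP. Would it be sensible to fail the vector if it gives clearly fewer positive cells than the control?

Give both backbones the identical reporter insert before you pass or fail anything. In transient mammalian transfections, TurboGFP produces lower brightness and percent positive than the kit GFP, so your rule could fail a vector whose delivery and expression are fine. Move the kit's insert into your backbone and transfect it beside pmaxGFP and a nonfluorescent plasmid. At 48 hours, gate intact cells and set the threshold on the nonfluorescent sample. Pass the vector if this version roughly equals pmaxGFP in percent positive and mean intensity of positives.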